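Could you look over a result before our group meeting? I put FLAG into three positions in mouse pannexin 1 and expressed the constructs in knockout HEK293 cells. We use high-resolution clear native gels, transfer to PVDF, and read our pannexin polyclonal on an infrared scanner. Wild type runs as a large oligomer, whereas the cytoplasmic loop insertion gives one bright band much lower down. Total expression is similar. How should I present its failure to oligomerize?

For now, say that the oligomer was not detected with this antibody. Your scanner measures bound antibody, whichever native gel you use. FLAG could disrupt a dominant epitope while adjacent subunits cover the others, leaving only unassembled protein visible. Similar expression cannot exclude that.

First check that the mutant reaches the cell surface and dissolves in your detergent. Then divide one lysate between two native blots, one for the polyclonal and one for anti-FLAG. Load untagged pannexin, untransfected knockout cells and a working FLAG construct alongside it. Try several antibody concentrations and scan settings.

Whatever the blots show, record whole-cell currents against wild-type and knockout controls, since anti-FLAG can overlook oligomers too.

If either probe finds a specific large band, some mutant assembles, though brightness will not tell you what fraction. If currents persist without that band, leave assembly open and try denaturing the lane in a second SDS dimension before probing. Present impaired assembly or stability when both probes find only small forms and the currents are correspondingly defective.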